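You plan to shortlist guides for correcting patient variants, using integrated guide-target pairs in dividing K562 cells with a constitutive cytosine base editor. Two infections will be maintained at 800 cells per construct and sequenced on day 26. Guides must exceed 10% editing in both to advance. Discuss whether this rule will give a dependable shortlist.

A good answer notes that the threshold follows lengthy propagation under a possible burden, which favours cells that evade it. Yeast surviving on two overlapping halves of an essential gene can likewise regain the whole protein, probably because cells that reassemble the gene multiply faster.

Here, cells with little editor activity may displace edited ones, though toxicity is unproven. From about three weeks, editing can fall and replicates disagree despite good coverage. Both effects would make useful guides fail the rule.

The threshold should therefore be applied to a verified stable period. Harvest on days 10, 14 and 17, with flanking samples on days 3, 6, 21 and 27. Identify consecutive days with near-peak editing and good agreement, pool their reads within each infection, and shortlist from those values.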